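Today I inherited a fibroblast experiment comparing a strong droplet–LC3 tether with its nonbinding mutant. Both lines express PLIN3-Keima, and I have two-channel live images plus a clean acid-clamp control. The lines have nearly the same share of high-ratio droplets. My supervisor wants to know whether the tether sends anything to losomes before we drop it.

Calling this a failure could discard a working tether. Lipid-stuffed lysosomes can lose acidity, so Keima may miss most where delivery is greatest, however good the clamp looks. I'll add tagged LAMP1 and a lipid stain, count enclosed droplets in 3D, and measure what fraction of those Keima detects in each line. If that fraction is low, I'll trust enclosure. I'll also check surface LAMP1 and triglyceride released over six serum-free hours, because droplets expelled by lysosomal exocytosis would be missing from both counts.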